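A hasty reader, finding few breakdown products in cells loaded with the fluorescent lipid sulfatide, would conclude that little had been degraded. Yet most products are released into the culture medium, where an analysis of cells cannot see them.

A low cell count from a flattened retina can mislead too. Dissection removes some of the edge, so cells absent from the slide may have been present in the eye. In each case, loss during collection resembles biological absence.

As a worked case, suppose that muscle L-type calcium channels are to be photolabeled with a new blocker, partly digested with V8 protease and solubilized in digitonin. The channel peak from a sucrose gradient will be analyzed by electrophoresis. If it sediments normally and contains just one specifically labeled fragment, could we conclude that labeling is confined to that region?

The claim concerns the whole protein, but the evidence has passed through a sorting step, and anything sorted out will register as zero. Here the peak stands for the cells or trimmed retina, and the unexamined fractions for the medium or edge. The principal labeled region could therefore be missed.

Normal sedimentation does not exclude this. Losing 12% of the mass slows a complex by only about 8%. Cleaved ryanodine receptor can shed a large, heavily labeled fragment without an evident shift, probably owing to detergent, although other channels need checking individually. For now, report only the label recovered in the peak. To say more, survey all fractions and the pellet for labeling that excess blocker prevents, sequence those bands to distinguish channel from contaminants, and compare with an unfractionated digest of labeled, purified channel.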